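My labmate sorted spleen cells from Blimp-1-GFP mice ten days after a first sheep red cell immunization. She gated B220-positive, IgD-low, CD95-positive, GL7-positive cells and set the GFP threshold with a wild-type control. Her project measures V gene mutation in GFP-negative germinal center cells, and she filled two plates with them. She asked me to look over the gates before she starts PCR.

Requiring GL7 causes trouble when the targets express Blimp-1, because germinal center cells appear to lose GL7 as Blimp-1 rises. Such a sort needs to include reporter-bright GL7-low cells while leaving out the mostly germline GL7-negative dim ones.

Her targets, however, are GFP-negative. The bright cells that slip below the GL7 boundary were never part of her question, so their absence does not bias her answer. The standard gate suits ordinary germinal center cells, and her threshold is properly controlled. She should proceed with PCR on both plates as planned.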